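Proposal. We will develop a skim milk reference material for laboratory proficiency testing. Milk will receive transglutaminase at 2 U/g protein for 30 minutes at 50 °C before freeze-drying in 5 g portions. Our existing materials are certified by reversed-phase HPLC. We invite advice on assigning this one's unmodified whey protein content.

Review. Your existing approach would infer intactness from migration in an enzymatically altered mixture, where changed molecules can mimic unchanged ones. Fragments of yeast-secreted proteins, for instance, can look whole on gels because attached sugars slow them. Here, cross-linked products probably elute with the whey monomers, so you could certify too high a value and fail laboratories that measure correctly.

Transglutaminase can make whey peaks larger even while consuming monomers, so full-sized peaks cannot certify intact protein. Prepare identically heated portions at 0, 1, 2 and 3 U/g, and separate them by non-reducing SDS-PAGE on 4–20% gels with milk protein standards. Check for dose-dependent fading, and base the assigned value and its uncertainty on calibrated monomer densitometry.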